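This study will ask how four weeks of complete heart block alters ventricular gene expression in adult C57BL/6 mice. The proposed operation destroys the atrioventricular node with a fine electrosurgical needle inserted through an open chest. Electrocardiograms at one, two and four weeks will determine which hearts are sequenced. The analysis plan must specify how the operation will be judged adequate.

Qualify the electrode on both bleeding and durable block before enrolling the sequencing cohort. In male Sprague-Dawley rats around 200 g, needles embedded at 20–25 W often adhere and cause fatal bleeding, although outcomes vary by laboratory and needles serve some well. A polished, blunt 0.8 mm tip resting on the surface blocks most such rats for four weeks. Its advantage in mice is unsettled, but similar adhesion would cost us animals before sampling.

We will first fire the needle in fresh mouse cadaver hearts at our intended settings and inspect for sticking and tears. Clean release keeps it eligible. Otherwise, our first alternative will be a rounded surface tip narrow enough to clear the aorta, bearing in mind that it could ablate too little. Rat dimensions and power will not be assumed to transfer.

Cadavers reveal neither bleeding nor block, so a small approved pilot will follow. We will divide first-hour bleeding deaths and four-week blocks each by all mice operated, since counting only survivors hides surgical losses. Enrollment will open if bleeding deaths are rare and most mice stay blocked. Failing that, we will revise the tip or power.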